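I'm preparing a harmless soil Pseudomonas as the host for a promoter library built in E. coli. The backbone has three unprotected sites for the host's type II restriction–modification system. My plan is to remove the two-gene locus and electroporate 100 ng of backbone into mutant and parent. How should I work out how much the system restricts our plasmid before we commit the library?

Each colony comes from a plasmid that escaped all the nucleases active in its recipient. Removing a methyltransferase can activate a previously silent, methylation-dependent nuclease, so a modest gain in your mutant could conceal substantial restriction in the parent.

Delete the endonuclease gene alone. Electroporate that strain and the parent with 100 ng of backbone from E. coli and, separately, from the parent. Divide mutant by parent transformants per microgram, doing the statistics on logs. The E. coli preparation gives fold restriction, and the parental one should give roughly one.

To qualify the two-gene deletion instead, transform it with matched amounts of independently prepared backbone from itself, the parent and E. coli. Equal yields mean that it will probably serve. Poor yields from E. coli alone also raise the possibility of another restriction–modification system. If its own backbone clearly beats the parent's, suspect the methylation-dependent barrier and see whether expressing the methyltransferase during competent-cell growth relieves it, relative to empty vector. Then use the endonuclease-only host for both the measurement and the library.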